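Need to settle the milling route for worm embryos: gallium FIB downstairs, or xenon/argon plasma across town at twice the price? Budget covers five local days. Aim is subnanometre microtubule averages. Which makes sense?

I'd use the gallium FIB downstairs. Gallium lamellae can support subnanometre averages, and five days gives you room to learn and recover from a bad session, which two and a half does not. Plasma's main advantage here is faster bulk removal with xenon. Any reduction in surface damage is likely to matter less than vitrification, thickness and the number of microtubules you capture.

The main caveat is sample geometry. Assuming C. elegans, embryos are roughly 30 µm thick and won't reliably vitrify by plunging, so I'd high-pressure freeze them on grids as waffles, keeping the layer close to embryo thickness. Pack them densely and locate the right stages by cryofluorescence beforehand, ideally with labelled tubulin. If you instead need lift-out from 100 to 200 µm carriers, xenon becomes much more attractive. The same goes if only the other facility has experience with thick frozen samples.

At 30 kV, cut trenches at several nanoamps or more, step down through about 1 nA, 300 pA and 100 pA, and polish at 30 to 50 pA. Use a good protective platinum coat and a stress relief notch. Aim for 150 to 200 nm, since damage extends some 30 to 60 nm in from each face, and polish everything at the end of the session to limit contamination. Budget for roughly two to four usable lamellae a day, and fewer initially.

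Book one day first and check those lamellae in the TEM for crystalline ice, thickness and microtubules per tomogram. As a planning figure, aim for a few hundred micrometres of microtubule in varied orientations. Sort by protofilament number before applying symmetry, because worm embryo microtubules commonly have 11 rather than 13.

If the pilot works, spend the other four days downstairs. If trenching consumes most of the day, put two days' budget into one xenon day for rough milling and finish locally, after confirming that the holders are compatible.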